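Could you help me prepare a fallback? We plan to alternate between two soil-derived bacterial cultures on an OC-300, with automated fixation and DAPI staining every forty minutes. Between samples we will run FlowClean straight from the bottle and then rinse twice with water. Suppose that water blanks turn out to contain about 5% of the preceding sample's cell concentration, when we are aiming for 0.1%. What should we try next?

Before reaching for a harsher wash, consider that the hardware you are cleaning is also where the next sample is prepared. In any such arrangement, two things can travel forward: old sample and the agent used to remove it. Counting a blank reveals only the first, so you can chase that number while the second damages your specimens unnoticed.

Your blanks would tell you about stray bacteria, but nothing about what FlowClean's protease and detergent do to the following culture. Both neat and 10% solutions can distort DAPI fingerprints after two rinses, probably because a little stays behind during incubation. You could end up describing subpopulations that the wash created.

The next thing to try is therefore a weaker solution. In practice, full strength removes cells little better than water, whereas 1% can halve carryover for some species, although it barely helps with others. Mix one part FlowClean with 99 parts ultrapure water, flush everything the sample touches after each measurement, and keep both rinses. Check the resulting patterns against hand-prepared cells and a water-only wash.

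Drop the 0.1% target as well, because about 1–4% is realistic. Run roughly ten sample and blank pairs for each culture to find your own figure, and treat any population at only a few percent of its concentration in the preceding sample as possible carryover.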